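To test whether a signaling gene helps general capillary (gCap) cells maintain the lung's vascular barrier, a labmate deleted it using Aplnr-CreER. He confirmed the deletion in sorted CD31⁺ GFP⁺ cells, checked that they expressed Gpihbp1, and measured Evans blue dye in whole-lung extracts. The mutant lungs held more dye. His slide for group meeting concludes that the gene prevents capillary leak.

Locate the leak in tissue sections before assigning it to capillaries. Aplnr-CreER also recombines in veins and arteries, which contain some 4% of labeled cells, possibly more given how easily imaging misses small branches. That minority can drive a phenotype, and whole-lung extracts hide its location. His sort is likewise gCap-enriched, with unmeasured purity, since Gpihbp1 also appears in labeled venules. For capillary-specific follow-up profiling, he should test CD157⁻ Kit-high gating and verify that independent arterial and venous transcripts fall. Cleaner sorting will not restrict where the deletion occurred.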